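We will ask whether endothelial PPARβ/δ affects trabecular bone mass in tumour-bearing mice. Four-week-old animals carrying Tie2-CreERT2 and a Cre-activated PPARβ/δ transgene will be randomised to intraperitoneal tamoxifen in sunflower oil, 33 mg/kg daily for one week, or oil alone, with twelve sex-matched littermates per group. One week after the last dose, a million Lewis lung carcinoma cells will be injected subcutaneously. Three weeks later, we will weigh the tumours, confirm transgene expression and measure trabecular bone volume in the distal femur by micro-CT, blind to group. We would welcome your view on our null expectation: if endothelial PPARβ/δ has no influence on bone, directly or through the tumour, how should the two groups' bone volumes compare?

The tamoxifen group should have more trabecular bone, probably substantially more, even if endothelial PPARβ/δ does nothing.

Tamoxifen acts on oestrogen receptors in bone, restraining resorption and increasing trabecular bone in young mice. You would give about 230 mg/kg in total during rapid growth, and the distal femur is particularly responsive. The four weeks between the last dose and measurement allow the drug to clear, but much of the extra bone is likely to remain. Effects of tamoxifen or Cre on tumour vessels are a lesser concern, since this direct skeletal action needs no tumour at all.

Only one group receives the drug, so randomisation, sex matching and blinding cannot separate its effect from that of the transgene.

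Give the same tamoxifen course to littermates carrying Tie2-CreERT2 without the PPARβ/δ transgene, and make them the main comparator. This also controls for Cre activation. Under your null hypothesis, those two tamoxifen-treated groups should have similar bone volumes.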